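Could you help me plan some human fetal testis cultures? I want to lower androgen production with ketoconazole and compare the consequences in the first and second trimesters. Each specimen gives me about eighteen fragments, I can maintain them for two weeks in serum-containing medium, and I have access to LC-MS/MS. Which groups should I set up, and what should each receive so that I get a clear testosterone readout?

Your most important choice is to keep hCG and LH out of the common medium. It seems sensible to stimulate everything for a stronger signal, but hCG can obscure the very decrease you are trying to create. Basal output is sufficient in both trimesters.

Divide every specimen three ways, holding DMSO at 0.1%. One group gets vehicle, another gets 1 µM ketoconazole, and the last gets 1 IU/mL hCG to show that the Leydig cells can respond. Change the medium completely every two days, and combine each fragment's collections through day 14.

Assay testosterone and androstenedione, then express suppression as 100 × (1 − treated/mean of that specimen's vehicle fragments). Establish it by paired tests in each age group before examining anything else. Older tissue tends to be suppressed only about half as strongly, which complicates your age comparison.

Findings on hCG are inconsistent across groups, so verify this in your hands. Pilot inhibitor against vehicle in its presence and absence, and allow it into the common medium only if suppression survives.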